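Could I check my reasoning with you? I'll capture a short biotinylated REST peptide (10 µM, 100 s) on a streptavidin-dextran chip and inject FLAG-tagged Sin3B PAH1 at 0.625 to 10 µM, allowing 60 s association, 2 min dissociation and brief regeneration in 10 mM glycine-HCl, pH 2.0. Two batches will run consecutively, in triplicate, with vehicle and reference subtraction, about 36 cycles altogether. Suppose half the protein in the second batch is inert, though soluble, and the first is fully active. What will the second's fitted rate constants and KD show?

The second batch should show about half the association rate constant, the same dissociation rate constant, and therefore about twice the KD.

The observed rate during injection is ka × C + kd. The software uses your nominal concentration, but only half of that protein can bind, so it compensates by halving ka. Dissociation depends only on complexes already formed, which are the same in both batches. Responses will be lower at each nominal concentration, although fitted Rmax should be unchanged, since enough active protein would still fill every site.

Because the second batch runs later, I did wonder whether 36 acid pulses could wear down the surface. But streptavidin–biotin tolerates brief exposure to pH 2 well, and a short peptide has no fold to lose. A little ligand loss would mainly trim the response amplitude, leaving the curvature that sets the rates essentially alone, so it wouldn't mimic or hide a twofold shift.

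The apparently weaker affinity is thus a concentration error, and refitting with halved concentrations should recover the first batch's constants.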